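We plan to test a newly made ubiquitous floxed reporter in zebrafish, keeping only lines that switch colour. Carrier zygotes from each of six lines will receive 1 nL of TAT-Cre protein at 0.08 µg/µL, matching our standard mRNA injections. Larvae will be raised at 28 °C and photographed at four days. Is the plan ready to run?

The amount has been carried over from a template to its finished product. A template can yield product again and again, whereas a delivered product is all that the cell will get. This is probably why equal masses can perform so differently.

Each zygote here would receive just 80 pg of enzyme, which leaves even a working reporter visibly unswitched. All six lines could be discarded for a fault in the injection mix.

Change the dose first. TAT-Cre needs about 1 ng, so load 1 µg/µL and put 1 nL into the cell. With a responsive reporter, about two thirds of carriers are then healthy and fully converted. Half that dose gives mostly mosaics, while clear toxicity appears at 10 ng. Since new insertions may respond differently, compare 0.5, 1, 2 and 5 ng before rejecting a line.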